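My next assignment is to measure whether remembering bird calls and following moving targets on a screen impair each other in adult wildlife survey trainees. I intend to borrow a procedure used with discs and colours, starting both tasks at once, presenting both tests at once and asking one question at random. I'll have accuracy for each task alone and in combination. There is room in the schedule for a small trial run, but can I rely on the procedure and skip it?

No. That procedure reveals costs in both tasks for tracking paired with colour memory, but it isn't established for memory for sounds. Without a pilot, I would have little basis for interpreting an unchanged score.

Simply putting tracking inside the memory delay is no safe substitute. With visual colour memory, that often leaves tracking without a measurable cost, which is reason enough to check here.

I'll calibrate each task alone to about 70% correct. Then I'll pilot both arrangements against single-task baselines, matching target number and exposure and asking just one random question in each. For each trainee I'll calculate logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].

If both arrangements show a tracking cost, either will do. If just one does, I'll adopt it, and if that is the simultaneous version I'll stagger its cues before saying anything about shared storage. If neither does, I'll exclude ceiling performance and add trials before calling the tasks independent.

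I'll keep the pilot in the schedule, with the simultaneous version as my first candidate.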